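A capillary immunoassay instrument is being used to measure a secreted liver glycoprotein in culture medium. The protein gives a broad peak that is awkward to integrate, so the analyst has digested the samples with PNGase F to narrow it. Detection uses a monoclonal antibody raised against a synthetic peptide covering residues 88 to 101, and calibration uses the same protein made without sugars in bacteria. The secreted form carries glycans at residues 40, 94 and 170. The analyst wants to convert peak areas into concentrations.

Reading these areas straight off the calibration curve could report almost no protein in a sample that contains plenty. The reason follows from how a peak forms.

Within the linear range, area A = k × c × r, where k is the calibration slope, c is concentration and r is antibody recognition relative to the standard. Using c = A/k assumes that r equals one.

The bacterial standard has asparagine at position 94. PNGase F leaves negatively charged aspartate there, inside the epitope. Thus r may approach zero, even if the antibody needs neither the sugar nor a contact with residue 94. Area alone cannot separate low r from low c.

To separate them, run digest and standard with a second antibody directed far from any glycan. Divide the first antibody's area by the second's for each material. Then r is approximately the digest's ratio divided by the standard's ratio. If r is low, quantify with the second antibody.

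Evidence for such losses is narrow, and the charge explanation is unproven. Comparing asparagine and aspartate versions of the peptide would test it.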